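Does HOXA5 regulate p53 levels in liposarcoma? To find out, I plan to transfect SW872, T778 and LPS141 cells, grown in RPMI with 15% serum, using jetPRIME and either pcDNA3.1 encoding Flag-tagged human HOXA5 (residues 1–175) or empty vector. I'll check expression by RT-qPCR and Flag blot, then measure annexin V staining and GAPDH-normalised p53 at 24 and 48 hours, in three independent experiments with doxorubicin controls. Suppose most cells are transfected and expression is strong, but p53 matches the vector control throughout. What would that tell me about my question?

A flat p53 signal is informative only if the expressed protein can do what native HOXA5 does, so I would start with the insert. Human HOXA5 has 270 residues, and its DNA-binding homeodomain lies at roughly 195–254. Residues 1–175 omit that domain entirely, including basic sequences that help nuclear entry. The proposed route from HOXA5 to p53 is binding and activation of the TP53 promoter, which this fragment cannot do by itself. It could still contact protein partners, but that would not reproduce normal activity. RT-qPCR and the Flag blot would look excellent regardless.

The other components are less worrying. Flag is small and usually tolerated. The jetPRIME complexes and plasmid DNA can raise p53 through stress, but they are matched in the vector control and would hide an effect only if the response were near its ceiling, which further induction by doxorubicin would argue against. Serum and medium are shared, and GAPDH should be adequate without extensive death. Doxorubicin stabilises p53 through damage signalling, however, so it cannot validate your construct.

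The cell backgrounds could also blunt a real effect. T778 and LPS141 have amplified MDM2, which promotes p53 degradation, while SW872 carries mutant TP53. Increased transcription might therefore produce little change in protein. That matters for the redesign, although it is secondary to the missing domain.

Your result would show only that HOXA5(1–175) does not detectably alter p53 under these conditions, which is what I would expect whether or not native HOXA5 regulates it. Use full-length HOXA5, confirm nuclear localisation and activity on a HOX-responsive reporter, and keep the fragment as a control lacking DNA binding. Measure TP53 mRNA and p21 alongside p53 protein, and add HOXA5 knockdown where endogenous expression is detectable.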